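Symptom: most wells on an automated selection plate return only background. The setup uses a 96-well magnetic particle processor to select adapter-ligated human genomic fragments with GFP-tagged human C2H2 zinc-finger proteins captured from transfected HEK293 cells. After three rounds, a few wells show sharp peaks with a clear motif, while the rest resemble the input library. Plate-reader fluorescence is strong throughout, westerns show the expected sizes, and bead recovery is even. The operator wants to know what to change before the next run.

Remake the proteins in wheat germ extract before adjusting the instrument. The successful wells show that the library and bead handling can work, and protein source is probably the largest factor you can change. Expect motifs from around half of zinc-finger proteins made this way, compared with about a sixth from human lysate. Bacterial translation tends to do worse still.

Transfecting again for a brighter signal is unlikely to help. Preparations that never enrich anything commonly glow well and run at the right size, and a human host does not guarantee binding activity. Use those checks only to find wells where expression failed.

For the next run:

1. Move the inserts into an SP6 wheat germ vector that adds eGFP at the N terminus. Include the isolated finger array as well for large proteins.
2. Set up high-yield coupled transcription-translation, budgeting 5 µL for each well in each round.
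3. Dispense 1 µL of protein G magnetic bead slurry per selection, loaded with anti-GFP antibody.
4. Program a 15-minute BSA block of beads and plates, a wash, and a one-hour capture at room temperature. Wash again to remove extract and template DNA.
5. Incubate with the genomic fragments for an hour in a gentle pH 7 buffer containing zinc and about 140 mM KCl, then wash thoroughly.
6. After every PCR, add fresh primers and nucleotides for one more cycle, and digest single-stranded material with mung bean nuclease.
7. Pass a well when it enriches a motif that a separate assay, or failing that a repeat selection, supports.

The size of the gain is uncertain and its mechanism is unsettled. Measure it on your processor by putting identical constructs from both sources on one plate, with known binders, and tallying repeatable motifs. Return to lysate for proteins that still fail or may need mammalian partners or modifications. Some may have no sequence preference at all.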